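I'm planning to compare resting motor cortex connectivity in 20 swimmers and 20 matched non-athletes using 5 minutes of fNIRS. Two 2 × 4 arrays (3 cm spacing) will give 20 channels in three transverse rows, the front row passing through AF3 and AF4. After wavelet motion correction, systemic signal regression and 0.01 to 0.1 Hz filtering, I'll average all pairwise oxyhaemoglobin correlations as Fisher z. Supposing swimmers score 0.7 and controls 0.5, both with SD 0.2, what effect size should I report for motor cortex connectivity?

The arithmetic is simple: a difference of 0.2 in Fisher z divided by a pooled SD of 0.2 gives a Cohen's d of 1.0. What that number describes depends on which tissue the channels sample.

AF3 and AF4 lie on the upper forehead, over anterior prefrontal cortex. A 2 × 4 array with 3 cm spacing gives ten channels: three along each optode row and four between them. With the rows running transversely, the three channel rows are 1.5 cm apart, so the rear row is only about 3 cm behind the front, near the level of F3 and F4. The hand area of primary motor cortex, near C3 and C4, is roughly 10 cm behind the front row. Each channel mainly samples tissue beneath and between its optodes, and a centimetre or so of placement or anatomical variation cannot bridge the remaining gap. Even rows a full 3 cm apart would reach only towards premotor cortex.

Residual forehead blood flow could also differ with fitness. Systemic regression reduces that concern, particularly if it uses short-separation channels, but no processing can recover signals from cortex that was never sampled.

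There is therefore no motor cortex effect size to report from this layout. The supposed result would be d = 1.0 (Hedges' g about 0.98, with a rough 95% confidence interval of 0.3 to 1.7) for resting prefrontal connectivity. To answer the motor question, the arrays should be centred over C3 and C4 before data collection, ideally with coverage confirmed by digitized optode positions or a brief finger-tapping task. The effect size must then come from those recordings, since the prefrontal value cannot be assumed to carry over.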